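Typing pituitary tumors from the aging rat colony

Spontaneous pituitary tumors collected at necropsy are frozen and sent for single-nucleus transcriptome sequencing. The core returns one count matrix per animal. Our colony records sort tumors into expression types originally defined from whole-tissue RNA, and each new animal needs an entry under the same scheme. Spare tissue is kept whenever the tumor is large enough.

A cell type's share of recovered nuclei need not equal its share of tissue RNA. Totaling every nucleus therefore does not reliably rebuild a bulk sample, and residual gland can draw a tumor toward the wrong type.

1. Mark neoplastic nuclei using both markers and inferred copy number, because normal endocrine cells can express the same hormones.
2. Add up raw counts from those nuclei alone for each rat. This matters most, since it keeps gland, vessels and immune cells from steering the call.
3. Save an all-nuclei total and the neoplastic fraction, so that discrepancies can be traced.
4. Quantile-normalize each set to the log-scale reference and remove platform offsets, because nuclear and whole-tissue RNA differ. Assign types from neighboring reference samples.
5. Record the neoplastic call when the two disagree. If it rests on few nuclei, resample them and leave unstable cases blank.
6. Sequence some spare tissue in bulk and check which profile matches it. Reports from other laboratories are inconsistent, and this tumor type needs its own validation.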